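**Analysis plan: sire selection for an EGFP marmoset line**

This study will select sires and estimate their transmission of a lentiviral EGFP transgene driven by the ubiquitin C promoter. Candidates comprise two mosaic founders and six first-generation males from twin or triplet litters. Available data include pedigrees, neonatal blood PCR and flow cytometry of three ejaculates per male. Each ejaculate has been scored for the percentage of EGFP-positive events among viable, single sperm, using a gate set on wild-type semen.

**Rationale.** Carrier status will be established before any selection or forecast. Prenatal exchange of blood stem cells can make non-carriers PCR-positive in blood and untreated skin. Such males can also show fluorescence in something like a third of their sperm without detectable transgene in sperm DNA. Because the percentage largely reflects a whole peak shifting across a gate, it will not determine genotype, rank or transmission rate.

**Primary classification.** Animals with transgenic or untested littermates will begin as unconfirmed.

1. Skin fibroblasts will be cultured, frozen, thawed and recultured for at least five days, then tested by PCR for EGFP and a host gene.
2. Parallel cultures from females with male littermates must lack SRY. Otherwise, blood-cell depletion will be considered incomplete and repeated.
3. Each candidate's sperm DNA will undergo PCR with known positive and negative samples.
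4. Males positive in both materials will be eligible. Males negative in both will be classed as expected non-transmitters, regardless of fluorescence.
5. Weak or discordant findings will trigger retesting of purified sperm to exclude DNA from seminal immune cells.

**Transmission.** For eligible first-generation males, the predicted carrier fraction will be 1 − 0.5^n, where n counts inherited, unlinked, hemizygous insertions. A single insertion predicts 50%. Founder rates will be estimated by test breeding. Offspring will be genotyped through the same depletion procedure, and observed fractions will be compared with predictions using binomial confidence intervals.

**Expression.** Fluorescence in the tissue of interest will be a separate outcome. With this promoter and vector, most carriers may have dark fibroblasts, so absent fluorescence will not override a positive genotype.

**Limitations.** The evidence for false-positive sperm fluorescence is minimal, unconfirmed by breeding and insufficient to define a frequency or threshold. Flow and PCR results will therefore be reported side by side for each male. Germline chimerism remains possible, so persistent discordance will be reported as unresolved.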